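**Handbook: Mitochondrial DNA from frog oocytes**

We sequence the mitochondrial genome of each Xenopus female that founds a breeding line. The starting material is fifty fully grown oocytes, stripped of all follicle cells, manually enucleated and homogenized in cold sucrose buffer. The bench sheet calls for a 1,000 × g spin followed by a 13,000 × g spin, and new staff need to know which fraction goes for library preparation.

A hasty preparation copied from moth work would lose mitochondria to an unnecessary spin. In moth thorax, nuclear DNA survives 1,000 × g, so an intermediate pellet, near 6,000 × g, is discarded. These oocytes lost their nuclei and follicle cells before homogenization, so the bench sheet stands.

1. Spin at 1,000 × g for 10 minutes at 4 °C to remove yolk and debris.
2. Transfer the supernatant, which holds the mitochondria, avoiding floating lipid.
3. Spin it likewise at 13,000 × g to collect them, and extract that pellet for the library.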